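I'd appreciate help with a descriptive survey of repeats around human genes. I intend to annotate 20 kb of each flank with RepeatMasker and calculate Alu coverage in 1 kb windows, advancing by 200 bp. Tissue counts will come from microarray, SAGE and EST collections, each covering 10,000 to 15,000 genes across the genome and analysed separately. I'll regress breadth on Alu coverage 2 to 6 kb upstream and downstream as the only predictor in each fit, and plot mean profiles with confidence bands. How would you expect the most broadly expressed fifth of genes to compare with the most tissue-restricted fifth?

Let's start with what each axis responds to. RepeatMasker recognizes Alu sequence, and these roughly 300-base elements are young and similar enough to be annotated reliably. Breadth counts the tissues in which a transcript is detected, so it responds to abundance as well as distribution. Weakly expressed genes can look restricted, especially in shallow SAGE or EST libraries. That blurs our groups, but is unlikely to exchange the extreme fifths wholesale. Alu-containing transcripts could also confuse some probes or tags, but we are scoring flanking DNA, and such errors would have to affect a large share of genes on three different platforms to create the pattern.

Next we should consider base composition. Alus and broadly expressed genes both concentrate in GC-rich, gene-dense regions. If Alus had no influence on expression at all, we could still see separated profiles and a positive slope, and this shared geography could account for a good part of the association. But we are asking which genes have more Alu around them. A difference arising through regional GC content is still a real difference in coverage. Adjusting for GC would answer a separate question, about genes in otherwise similar regions, and is unnecessary for this description.

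We should therefore expect the broadest fifth to have higher mean Alu coverage than the most restricted fifth, both upstream and downstream, in all three collections. As a rough estimate, the excess might be around one and a half times. Both profiles should dip close to the gene, especially at the promoter, with clear separation across 2 to 6 kb that persists farther out. With 2,000 to 3,000 genes per fifth, the confidence bands should be narrow. The regression slopes should be positive while explaining only a small share of gene-to-gene variation. We can run the survey as planned and report an association, without implying that Alus cause broad expression.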